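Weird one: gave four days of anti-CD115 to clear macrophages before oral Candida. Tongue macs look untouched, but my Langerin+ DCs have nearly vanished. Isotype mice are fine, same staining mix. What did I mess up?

Probably nothing. In the acutely infected tongue, about four days of CD115 blockade largely removes Langerin+ DCs while leaving Langerin-negative CD11c+ MHCII+ macrophage-like cells near control numbers. These DCs depend on CD115 signaling, so their loss suggests your antibody worked. Expect the missing cells to be EpCAM+, with either high or low CD11b.

Your gate could still hide partial macrophage loss by including monocytes or eosinophils. Exclude Langerin+ cells, which are also CD64-high here, then recheck CD64+ Ly6C-low Siglec-F-negative cells as counts per tongue, because percentages can mislead. Compare with infected isotype controls, since infection itself shifts these populations. Staining sections for F4/80 and Langerin would confirm both findings without digestion.

Don't credit a phenotype in these mice to macrophage depletion. Any drop in early IL-17 more likely reflects losing Langerin+ DCs, which supply IL-1β, IL-6 and IL-23.

If you need macrophages gone, pilot two to three weeks of AFS98 at around 400 µg intraperitoneally three times weekly, with PLX5622 chow as a fallback. Neither is certain to clear them in the tongue, so recount. Both can hit Langerhans cells too, so attributing a Candida phenotype to macrophages would need a Langerhans depletion control, such as huLangerin-DTR mice.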